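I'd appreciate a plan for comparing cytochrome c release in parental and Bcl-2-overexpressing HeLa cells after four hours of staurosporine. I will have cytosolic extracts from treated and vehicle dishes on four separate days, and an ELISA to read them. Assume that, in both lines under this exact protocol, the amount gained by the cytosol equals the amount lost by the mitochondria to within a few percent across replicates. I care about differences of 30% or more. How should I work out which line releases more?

Use your cytosolic ELISA. The time to distrust that readout is when protein leaving the mitochondria fails to show up in the cytosol. This happens in N13 microglia given amyloid β for a day, where it can reverse the order of the wild-type and P2X7-low lines. In your case, gain matches loss in both lines, with scatter far below the difference you want to detect, so the cytosol gives an adequate account.

1. Extract equal cell numbers, handling both lines and their vehicle controls together each day.
2. Confirm with a marker such as COX IV that the extracts are free of mitochondria.
3. Read duplicate wells at dilutions within the standard curve, keeping each day's samples on one plate.
4. Convert the readings to cytochrome c per million cells, and subtract each line's vehicle value from its treated value.
5. Calculate the difference between lines for each day, then report its mean and confidence interval.

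Keep the exposure and extraction as specified, and rank the two lines by their cytosolic gain.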